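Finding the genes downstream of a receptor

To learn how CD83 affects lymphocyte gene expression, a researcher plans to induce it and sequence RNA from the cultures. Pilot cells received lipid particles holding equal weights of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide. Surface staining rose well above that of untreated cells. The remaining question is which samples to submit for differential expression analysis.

Titrate MPH separately against a scrambled MS2-loop guide before sequencing anything. Excess MPH can activate promoters without targeting, so the pilot establishes neither guide activity nor a basis for attributing changes to CD83.

Begin near 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MPH : guide), a provisional ratio needing local confirmation. Per 100,000 cells, hold dCas9-VP64 at 80 ng and guide at 100 ng, testing zero and 0.1–100 ng MPH. Adopt the lowest dose that nearly maximises targeting minus scrambled percent positive, with scrambled near untreated. Sequence both guide conditions at that dose.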